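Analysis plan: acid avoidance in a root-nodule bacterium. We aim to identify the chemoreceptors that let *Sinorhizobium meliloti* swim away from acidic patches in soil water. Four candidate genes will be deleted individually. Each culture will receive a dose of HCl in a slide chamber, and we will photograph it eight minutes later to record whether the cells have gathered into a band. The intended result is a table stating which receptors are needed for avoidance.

Receptor assignments will rest on movies of the first seconds at a tiny, sustained acid source. Band photographs cannot support them. In *Helicobacter pylori*, a mutant lacking TlpB forms no band after a dose of acid yet flees a point source within seconds. Redundancy also hides receptors in that species: every single receptor knockout escapes, whereas losing TlpA and TlpD together abolishes escape in strain PMSS1. We will allow for both problems in *S. meliloti* without assuming that it uses the same receptors.

**Strains.** The panel will contain wild type, a nonchemotactic but motile control, the four single deletions and their six pairwise combinations.

**Recording.** The amounts below are starting values taken from *H. pylori* work.

1. Place 270 µl of motile culture at OD600 0.3 inside a grease ring on a glass-bottom dish, using our usual motility medium and temperature.
2. Fill a microinjection needle with 100 mM HCl and apply 30 hPa, which delivers about 0.37 picoliters per minute through a Femtotip II.
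3. Record in phase contrast at 30 frames per second, from 4–10 seconds before insertion until 10–30 seconds afterward.
4. Collect three to five movies per strain, with wild type filmed alongside each mutant.

**Analysis.** We will count swimming tracks in six-frame blocks and divide by the mean pre-insertion count for that movie. Responding *H. pylori* mostly clear the field in about 10 seconds, but our own wild type will set the expected pace. Any mutant that fails to leave will also be offered a known attractant, to separate an acid defect from a general inability to steer.

**Decision rule.** A mutant that flees will be entered as capable of escape, whatever its band looks like. We will enter a deletion or combination as defective only if its cells keep swimming near the tip while wild type leaves.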